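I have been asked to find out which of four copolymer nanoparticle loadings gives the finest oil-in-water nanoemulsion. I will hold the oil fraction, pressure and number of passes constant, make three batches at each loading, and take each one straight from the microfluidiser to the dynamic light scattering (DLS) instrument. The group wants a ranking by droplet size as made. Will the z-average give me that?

I should think about when that number misleads. The trouble comes with weeks of storage, during which n-dodecane droplets coated with PGMA–PTFEMA particles can undergo Ostwald ripening with almost no movement in the z-average. Perhaps our emulsions would do likewise. If I were ranking how well they keep, I would want whole distributions from analytical centrifugation before and after ageing.

But my samples go directly from the microfluidiser into the cuvette, and the question is how small the droplets start out. There is no storage period in which growth could go unnoticed, so DLS suits the job.

What matters most is a fair comparison. I will dilute every batch identically, equilibrate it at the same temperature, and keep the delay before measurement short and constant. I will note polydispersity and inspect the correlation curves as I normally do. Loadings that differ by less than the scatter between batches will count as tied.

I will rank the four by mean z-average and recommend the loading with the smallest value.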